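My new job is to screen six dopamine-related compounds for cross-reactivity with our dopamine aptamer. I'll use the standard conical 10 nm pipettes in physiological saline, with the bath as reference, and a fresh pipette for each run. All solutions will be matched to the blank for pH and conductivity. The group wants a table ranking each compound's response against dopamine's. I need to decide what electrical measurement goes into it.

The obvious fear is that the additions will change the solution's conductivity, but the matching deals with that.

I'm less comfortable about boiling a direction-dependent response down to one number, especially when zero will count as good news. One molecular event can tug on a signal in two ways. Wherever those tugs are opposed, an active sample can pass for an inert one.

What would they be here? A compound that contracts the layer crowds its charge, making the high current higher and the low current lower. It probably also makes the layer harder for ions to cross, reducing both. Expansion reverses each effect. Either way, the high branch hardly moves, so I could clear a real interferent. Even my dopamine reference would be close to zero, leaving me to rank noise.

I'll therefore score the low-current branch, where the two effects work together. Each pipette gets a full blank sweep, which should give r = log10(|I(+V)|/|I(−V)|) near −0.5, and another sweep at every concentration. Scrambled-sequence pipettes will get the same solutions. I must keep the sign of each response, because a compound's charge won't tell me which way the layer moves. A fall with more negative r will indicate contraction, and a rise with less negative r will indicate expansion. The table will list signed fractional change at +0.5 V, ranked by magnitude against dopamine's.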